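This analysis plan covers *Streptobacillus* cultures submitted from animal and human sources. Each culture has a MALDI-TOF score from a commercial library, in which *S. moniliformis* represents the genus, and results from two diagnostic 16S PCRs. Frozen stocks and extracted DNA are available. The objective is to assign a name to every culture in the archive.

Cultures scoring at least 2.0 with both PCRs positive will initially be recorded at genus level. A sister species missing from the library can meet all these criteria, even when remoter species clearly fail.

Species names will require near-full-length 16S comparison and membership of the type strain's cluster in a concatenated *groEL*–*recA*–*gyrB* tree. Borderline cultures must reach the 95–96% average nucleotide identity boundary.

The frequency of misnaming is unknown, and reports from other laboratories conflict. The analyst should therefore check locally whether a sequence-confirmed nearest relative passes our routine tests.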